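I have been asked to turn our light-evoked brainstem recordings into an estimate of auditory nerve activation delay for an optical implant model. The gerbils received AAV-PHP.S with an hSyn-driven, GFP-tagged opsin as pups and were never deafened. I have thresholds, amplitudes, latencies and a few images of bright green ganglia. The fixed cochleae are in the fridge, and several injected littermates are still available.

Before fitting a delay, I need to know where the response starts. With this capsid and early delivery, hSyn can leave most inner hair cells expressing opsin as well. Light could then reach the nerve partly through a synapse, and my estimate would absorb that extra time.

Ganglion pictures cannot settle this, nor can thin mid-modiolar sections with their handful of hair cells. I will decalcify the stored ears and slice them at 220 µm, perpendicular to the modiolus, to see long stretches of the row beside its neurons. After GFP, calretinin and parvalbumin staining, I can count both populations in each turn. My hair cell cutoff will be mean non-neural background plus two standard deviations.

If the row is positive, I need recordings from littermates after kanamycin ablation, with the loss confirmed histologically. Similar thresholds and amplitudes would point to neurons as the main source, yet latency could still be longer with labelled hair cells present. The evidence there is thin, so I will compare latencies myself and base the direct activation delay on ablated ears.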